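It is easy to blame the cold when photosynthesis declines in chilled, brightly lit plants. Yet the flashes used to measure it can themselves inhibit such plants if given more than hourly, possibly because damage outruns repair.

A slow rhythm in a mouse's degenerating retina is just as easily blamed on disease, although urethane anaesthesia slows it, for unknown reasons. In both cases, the measuring procedure helps to produce the result.

**Exercise**

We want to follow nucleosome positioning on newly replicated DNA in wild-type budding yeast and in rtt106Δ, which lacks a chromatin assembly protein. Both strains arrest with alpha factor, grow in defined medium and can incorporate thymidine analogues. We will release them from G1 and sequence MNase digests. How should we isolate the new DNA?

**Solution**

Any label must be present while living cells replicate, so it may alter replication, particularly in cells already under strain. The customary label, EdU, corresponds to the flashes or anaesthetic, and the mutation to the cold.

In another assembly mutant, cac1Δ, 50 μM EdU can activate the checkpoint and severely impede S phase, although wild type tolerates it. Identical labelling can therefore manufacture a mutant "delay". The mechanism is unknown, and for rtt106Δ this is only a suspicion.

Before adopting EdU, compare S-phase progression and checkpoint activation with and without it. If either changes, label both strains by density. Grow them with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, switch to light medium during arrest, and release. After digestion, separate replicated heavy-light from unreplicated heavy-heavy DNA on CsCl gradients.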